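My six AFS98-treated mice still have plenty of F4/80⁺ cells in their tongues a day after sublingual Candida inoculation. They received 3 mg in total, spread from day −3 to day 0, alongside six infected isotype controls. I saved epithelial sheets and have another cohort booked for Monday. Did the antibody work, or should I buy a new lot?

In infected tongue, brief CSF1R blockade strips out Langerin⁺ dendritic cells while Langerin⁻ macrophage-like cells stay near control levels. Your remaining F4/80⁺ cells are therefore compatible with an active lot.

Stain the saved sheets for Langerin. On Monday, use a trypsin-containing digest and beads to count Langerin⁺ and Langerin⁻ cells within the live CD45⁺CD11c⁺MHCII⁺ gate. Do not substitute CD64, which these dendritic cells also carry. Keep the lot if Langerin⁺ numbers fall sharply against your infected controls. Report both populations, since the available evidence cannot exclude modest macrophage loss.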